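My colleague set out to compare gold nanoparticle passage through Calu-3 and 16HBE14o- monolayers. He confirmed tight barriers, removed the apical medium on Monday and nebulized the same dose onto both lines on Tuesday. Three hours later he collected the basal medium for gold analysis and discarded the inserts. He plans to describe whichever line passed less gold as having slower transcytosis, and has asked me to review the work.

These samples cannot support that conclusion alone. Between Monday and Tuesday, each line established its own liquid covering, and one may have been several times deeper. Gold landing there would be more dilute and farther from the cells, so less might cross in three hours even with identical transcytosis.

He should repeat the run with about ten additional inserts per line, kept out of any barrier test that adds apical buffer. At exposure time, he should draw off their liquid unrinsed and calculate depth in µm as 10 × µL / cm². Films thinner than about 10 µm need confocal imaging or a stated upper limit. The nebulized liquid counts toward the total.

He should also keep what he threw away. At three and 24 hours, he needs separate gold measurements for two pooled apical rinses, the cells and the basal medium. Gold that lingers above the wetter line and eventually crosses would point toward the liquid. Since that explanation has not been established, he should then match depths, verify the barriers again and look for any remaining lag.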